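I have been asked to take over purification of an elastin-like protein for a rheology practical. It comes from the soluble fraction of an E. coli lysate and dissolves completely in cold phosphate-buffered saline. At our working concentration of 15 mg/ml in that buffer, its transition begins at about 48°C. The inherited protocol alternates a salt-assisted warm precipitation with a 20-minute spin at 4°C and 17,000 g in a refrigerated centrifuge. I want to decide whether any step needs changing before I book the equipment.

I should keep the full 20-minute cold spin and follow the protocol as written.

Cold-spin time becomes a concern when a hydrophobic ELP starts aggregating at about the temperature of the spin. Because the transition extends over a range, such a protein can stay mostly in the supernatant and still lose more to the pellet as the run lengthens. Early aggregation may contribute, and so may warming in the centrifuge. For that kind of protein, I would start with 2 minutes in a pre-chilled rotor and hold on to the pellet for a gel.

Mine is fully dissolved, and its transition begins at about 48°C. That figure applies to the concentration and buffer I will actually use, which matters because both can shift a transition. A refrigerated rotor set to 4°C will come nowhere near it, even if the tubes warm by several degrees. Shortening the run would therefore offer no real gain in recovery, and it would give debris less time to settle.

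My steps will be the ordinary ones.

1. I will add the protocol's salt and warm the clarified lysate until the ELP aggregates.
2. I will run the warm spin for its full time and keep the pellet, which contains the product.
3. I will drain off the salty supernatant thoroughly and dissolve the pellet completely in cold phosphate-buffered saline, at about 15 mg/ml.
4. I will spin for 20 minutes at 4°C and 17,000 g to remove insoluble contaminants, this time keeping the supernatant.
5. I will repeat the cycle as the protocol directs and confirm the final purity on the usual gel.

Nothing here calls for a change, so I will book the centrifuge for the standard run times.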